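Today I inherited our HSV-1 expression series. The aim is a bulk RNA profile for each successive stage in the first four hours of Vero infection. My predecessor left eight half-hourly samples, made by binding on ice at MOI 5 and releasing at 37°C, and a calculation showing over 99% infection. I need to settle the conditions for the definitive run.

That percentage tells me nothing about when cells begin expressing. Even perfectly timed nuclear entry would leave mixed stages, since much of the variability apparently comes afterward.

My biggest gain will come from releasing the cold-bound cells rapidly into 39°C and holding them there. I will also use MOI 20 to bring the median cell nearer the earliest starters, and give every harvest a heated mock.

First I will compare a native gene's onset at both temperatures, because the case for warming leans heavily on a heat-responsive reporter.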